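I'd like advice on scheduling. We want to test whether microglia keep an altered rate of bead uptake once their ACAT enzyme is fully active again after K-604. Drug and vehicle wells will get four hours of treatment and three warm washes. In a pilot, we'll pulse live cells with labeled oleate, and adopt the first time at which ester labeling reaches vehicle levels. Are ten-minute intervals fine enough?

Most people would worry about washing stress, but your vehicle wells get the same washes. My concern is that your clock depends on a raw material provided by the treated cells. Whenever treatment alters something used to generate a signal, the signal stops tracking its intended target. Bacterial promoters can thus seem poorly induced by oxidants, probably because the reporter enzyme is damaged or made less efficiently.

In your cells the bias is upward. Blocking ACAT rapidly enriches the cholesterol around it, so partly recovered enzyme can match vehicle and then overshoot. You would add beads too early and might mistake residual inhibition for a lasting effect.

Finer intervals won't help, so run the pilot with cholesterol held in excess. Harvest triplicates before washout and at 15, 30, 60, 90 and 120 minutes. Solubilize in 2.5% CHAPS with 1 M KCl, dilute into mixed micelles with 1.8 mM cholesterol, and assay with labeled oleoyl-CoA. Prior K-604 inhibition still shows under these conditions. Pencil in about an hour, but add the beads only when this curve reaches time-matched vehicle.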